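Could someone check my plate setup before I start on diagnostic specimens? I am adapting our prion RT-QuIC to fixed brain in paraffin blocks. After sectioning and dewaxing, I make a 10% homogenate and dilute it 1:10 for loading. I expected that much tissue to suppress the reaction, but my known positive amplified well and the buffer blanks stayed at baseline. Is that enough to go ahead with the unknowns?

What stands out is that you are loading 10⁻² tissue with only buffer as your negative. Dewaxed brain usually escapes inhibition. The danger at that strength is signal from prion-free cases, which some laboratories encounter and blanks cannot reveal.

Gather a few dozen negative brains with matching processing, formic acid included. Spend two fresh blades per block, one for shaving away the surface and one for sampling. Run them beside weak and strong positives from 10⁻² through 10⁻⁸. If a negative reacts, cut it again the same way and retest, since seeds transferred during sectioning can keep reacting on repeats.

With that excluded, commit to the one dilution that best distinguishes the groups. Try 10⁻⁴ first, replacing your 1:10 step with 1:1,000. Support for that value is narrow, so confirm your choice on other known blocks.

Score samples by mean peak fluorescence. Positives must exceed the negative mean plus five standard deviations, with at least two of four wells rising. One rising well warrants four more, read together, and concentrated-only reactions warrant another diagnostic method.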